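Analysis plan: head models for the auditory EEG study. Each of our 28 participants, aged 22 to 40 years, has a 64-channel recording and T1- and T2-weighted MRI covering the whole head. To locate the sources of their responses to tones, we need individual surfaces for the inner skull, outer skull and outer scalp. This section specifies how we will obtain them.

We will register each T2 to its T1 and give both to FSL Betsurf. That choice would need reconsidering in newborns, where adding T2 can substantially worsen the outer scalp surface, possibly because their scalp shows poorly on it. For them, automatic thresholding of T1 would be the starting point. Our participants are adults, for whom Betsurf was developed, and T2 helps it locate the skull boundaries we need. We will therefore follow the standard procedure, inspect all three surfaces over the images, and proceed to meshing.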